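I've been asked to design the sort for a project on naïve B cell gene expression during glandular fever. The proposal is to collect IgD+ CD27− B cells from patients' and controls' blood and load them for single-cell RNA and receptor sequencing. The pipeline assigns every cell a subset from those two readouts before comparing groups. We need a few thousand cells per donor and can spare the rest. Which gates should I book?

The obvious choice is the standard live, singlet, CD19+ IgD+ CD27− sort. Is there any reason for me to go further?

I would worry if passing the gate were the final evidence of being naïve. With blood CITE-seq gating, plenty of memory cells can pass, and their share can move with illness, mimicking altered expression. Fluorescence sorts seem much cleaner, but results aren't consistent between labs. For a bulk comparison I'd therefore check heavy-chain mutations in our own fractions, since rerunning the sort markers couldn't establish identity.

Here, though, every cell gets reclassified from its RNA and receptor. Memory cells that come through will be labelled before the comparison, so the check is already built in. We also don't need complete recovery. The sort only has to enrich.

Tightening on CD20, CD21 and CD24 would throw away cells, perhaps interesting ones, for a benefit that is unproven in fluorescence sorting.

I'll book the conventional gates, with a CD27 fluorescence-minus-one control and a routine post-sort rerun to check collection.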